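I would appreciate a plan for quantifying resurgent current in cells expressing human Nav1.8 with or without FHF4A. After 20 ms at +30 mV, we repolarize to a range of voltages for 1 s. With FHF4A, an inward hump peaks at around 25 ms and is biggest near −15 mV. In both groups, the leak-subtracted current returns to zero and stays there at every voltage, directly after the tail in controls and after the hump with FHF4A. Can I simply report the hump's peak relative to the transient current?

Yes, you can. A delayed peak is misleading when a separate, sustained current develops during repolarization. That happens in Nav1.9, where resurgence peaks at about 2 ms and a probable window current then builds with or without FHFs. A broad peak search can pick up that later current, and using it as a baseline understates resurgence.

Your traces return to zero, and your controls stay flat after the tail, so there is no such component to separate. Your hump depends on FHF4A and decays. Its timing also suits Nav1.8, whose resurgent current peaks after roughly 10–45 ms and is largest near −15 mV.

Go ahead with the ordinary analysis. Skip the initial tail and find the largest inward current in the rest of each sweep. Divide by the same cell's peak transient current and multiply by 100. Plot that percentage against repolarization voltage, treating cells as replicates, and process the controls identically. Referencing the end of the step will give the same answer as using the leak-subtracted zero, because the two levels coincide.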